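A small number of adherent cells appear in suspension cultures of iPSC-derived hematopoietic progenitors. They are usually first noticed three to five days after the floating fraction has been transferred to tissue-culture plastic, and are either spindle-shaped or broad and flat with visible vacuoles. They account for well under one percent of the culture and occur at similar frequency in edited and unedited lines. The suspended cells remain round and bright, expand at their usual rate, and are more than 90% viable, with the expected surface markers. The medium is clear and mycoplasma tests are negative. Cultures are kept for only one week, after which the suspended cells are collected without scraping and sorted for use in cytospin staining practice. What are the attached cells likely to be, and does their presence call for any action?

They are most likely ordinary by-products of the differentiation, and they call for no action. The broad, flat, vacuolated cells are probably macrophages, which develop from myeloid progenitors in the culture and attach readily to tissue-culture plastic. The spindle-shaped ones are probably mesenchymal stromal cells carried over with the floating fraction, although macrophages can also be elongated, so shape alone does not settle their identity. Three to five days is a typical interval for either to attach, spread and become noticeable.

Nothing described suggests a problem. The cells are rare, their similar frequency across lines argues against an effect of editing, and the suspended population has normal growth, viability and markers. One week gives them little opportunity to take over, and collection without scraping, followed by sorting, will exclude nearly all of them.

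The cultures can therefore continue as planned. At harvest, swirl the plate, collect the medium and rinse once gently to recover settled progenitors. If a later experiment needs longer culture and the attached cells begin to form patches, moving the suspension to a fresh plate is usually enough.

For the staining practice, about 30,000 to 50,000 cells in 100 to 200 microlitres, spun at around 500 rpm for five minutes in the cytocentrifuge, is a reasonable starting point. A little serum or BSA in the buffer helps freshly sorted cells stay intact, and the slides should air-dry fully before May-Grünwald-Giemsa staining. An occasional large cell with foamy cytoplasm would be consistent with the same normal macrophage differentiation.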